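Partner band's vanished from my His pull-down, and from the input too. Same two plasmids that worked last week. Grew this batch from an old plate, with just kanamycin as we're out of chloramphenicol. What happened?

You've most likely lost the partner plasmid, assuming it's the one carrying chloramphenicol resistance. Kanamycin only maintains the other plasmid, and cells that shed the burden of a second one can quickly take over, especially from an old plate. Since the partner is missing from the input too, the problem lies upstream of the pull-down.

Co-transform both plasmids into fresh expression cells and keep both antibiotics in the plates, starter and main culture, typically 50 µg/mL kanamycin and 25 to 34 µg/mL chloramphenicol. It's worth borrowing some, as 1 mL of a 34 mg/mL stock in ethanol covers a litre. If you can't, wait for the order, since even fresh transformants need double selection.

To confirm, run colony PCR for the partner gene on several colonies from the old plate and any leftover culture, using the plasmid as a positive control. A faint product can come from a few remaining carriers, so comparing colony counts on kanamycin alone and on both drugs is more telling.

If the plasmid is still there, the old cells may have stopped expressing it, which fresh transformation also fixes. Before scaling up, compare uninduced, induced whole-cell and soluble samples from a small culture. A band in whole cells only would mean insolubility, so try inducing overnight at 18 °C. Freeze a glycerol stock of a good clone before induction.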